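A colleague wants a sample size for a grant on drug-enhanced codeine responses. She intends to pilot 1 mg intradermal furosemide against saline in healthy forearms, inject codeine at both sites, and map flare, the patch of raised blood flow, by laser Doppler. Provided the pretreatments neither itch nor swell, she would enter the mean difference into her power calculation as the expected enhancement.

These maps collect blood flow provoked by both injections. In healthy forearm skin, 1 mg furosemide alone gives about twice saline's flare, with no itching or swelling. Her grant could therefore be powered for an enhancement that does not exist.

Because findings vary among labs, her pilot should image furosemide and saline without codeine and take each volunteer's difference. If they match, her calculation stands. If not, she should first try both pretreatments with and without codeine, and size the project on the challenged difference minus the unchallenged difference, using that quantity's own variability.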